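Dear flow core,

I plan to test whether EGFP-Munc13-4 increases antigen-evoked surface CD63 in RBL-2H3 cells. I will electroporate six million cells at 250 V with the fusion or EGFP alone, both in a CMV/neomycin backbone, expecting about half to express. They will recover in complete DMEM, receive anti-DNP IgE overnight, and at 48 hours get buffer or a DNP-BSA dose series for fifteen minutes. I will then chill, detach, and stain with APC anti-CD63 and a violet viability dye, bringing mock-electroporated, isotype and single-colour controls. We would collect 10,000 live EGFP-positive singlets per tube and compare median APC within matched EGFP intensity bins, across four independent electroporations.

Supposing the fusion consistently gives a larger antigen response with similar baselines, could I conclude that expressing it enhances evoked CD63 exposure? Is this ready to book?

If the fusion gave a convincing increase that later proved false, where would we look first? We might suspect that the two green populations were different kinds of cell. The fusion is much larger than EGFP and will probably be dimmer, so comparing all positive cells could mix expression level with electroporation damage. Matched intensity bins restrict us to the shared range, while two days of recovery and the viability gate limit the damage concern. Equal brightness need not mean equal plasmid load, but stress from extra DNA would more likely raise the baseline or blunt secretion than selectively improve the antigen response.

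We might next suspect the optics. EGFP and APC are excited by different lasers and barely overlap, and we have single-colour controls. Mock cells define autofluorescence, and singlet gating removes clumps. Any remaining spillover should be alike within a bin and present in the buffer tubes too.

Handling deserves a look, because we detach after stimulation, and activated RBL cells spread and grip the plastic. We could lose strong responders or trigger some secretion while lifting them. However, chilling largely stops membrane traffic, both constructs get the same treatment, and the buffer samples would reveal activation from handling. A false increase would need construct-specific losses recurring across doses and electroporations, and nothing here points to that.

Finally, the fusion might put more CD63 in granules or slow its retrieval from the surface, rather than increase granule fusion. Our controls cannot separate those routes, but each still gives more surface CD63 after antigen, which is all you propose to claim. Likewise, the tag or overexpression could make it behave differently from native Munc13-4, but your conclusion concerns expressing this construct.

I am fairly confident that the remaining risk of being misled is low, so go ahead and book as planned. A consistently larger response with similar baselines would support concluding that EGFP-Munc13-4 enhances evoked CD63 exposure over the expression range compared.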